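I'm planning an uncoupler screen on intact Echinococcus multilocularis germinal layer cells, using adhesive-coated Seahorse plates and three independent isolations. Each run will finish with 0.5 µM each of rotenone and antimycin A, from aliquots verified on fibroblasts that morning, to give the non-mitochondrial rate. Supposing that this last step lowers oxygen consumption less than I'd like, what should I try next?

Most people would blame spoiled inhibitors, but your fibroblast check covers that. What it doesn't cover is the assumption that a tool proven in one organism works in another. Where that fails, the leftover signal still includes the activity you meant to remove. Subtracting yours could erase nearly all the respiration and make every ratio unstable, while chasing a mammalian-looking trace could use up your isolations.

On limited evidence, intact germinal layer cells can show no response at all to this pair, although FCCP still stimulates them. The reason is unknown, so I can't promise that a higher dose would help. If a pilot shows no difference from vehicle, leave out the injection and subtraction, and regard the mitochondrial share as undetermined.

Instead, inject oligomycin to 1.5 µM, followed by candidate, FCCP or matched DMSO. Titrate FCCP over 0.05–1.6 µM, and each candidate separately. Score the increase as a fraction of the same well's rate just before that injection. Then treat other cells for an hour with each hit, stain with 0.1 µM TMRE for 30 minutes, wash, and look for the lower fluorescence that indicates lost membrane potential.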